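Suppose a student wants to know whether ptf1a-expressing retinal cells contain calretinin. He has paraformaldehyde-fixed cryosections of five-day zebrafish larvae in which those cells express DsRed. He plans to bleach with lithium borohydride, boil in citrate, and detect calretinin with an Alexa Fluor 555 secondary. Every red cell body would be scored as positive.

**Would a red cell prove that calretinin is present?**

No. DsRed can survive both treatments in these sections, although the boiling quenches GFP. All of that red could be reporter.

**How can he tell whether his DsRed survives?**

Findings vary between labs, so he must test his own line. He should treat unstained transgenic and non-transgenic sibling sections exactly as planned, then compare them at his staining exposure.

**Which secondary should he choose?**

He can keep 555 if the reporter drops to sibling background. Otherwise, he should use far-red.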